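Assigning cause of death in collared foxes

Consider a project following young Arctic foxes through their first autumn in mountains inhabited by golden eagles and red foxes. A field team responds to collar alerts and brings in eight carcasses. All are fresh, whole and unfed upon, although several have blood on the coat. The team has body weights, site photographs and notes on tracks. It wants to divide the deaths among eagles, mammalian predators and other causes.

Such material arises when a collar stops moving and a crew reaches the animal promptly. Injuries inflicted while the heart was beating bleed into the surrounding tissue, whereas damage after death generally produces little bleeding. This difference is the usual basis for diagnosing predation.

The approach undercounts eagle kills when feeding has removed the wounded tissue. In that situation, feathers retained in the mouth of a fox that bit back may be the only remaining sign of its attacker. These eight bodies, however, are whole. Any killing wounds are still present, and the standard examination can be read at face value.

1. Photograph and weigh each animal, and make the usual external examination of its coat and body openings.
2. Swab wound margins for predator DNA before cutting, so that instruments do not contaminate them.
3. Skin the entire body and inspect the inner surface of the hide, since dense fur conceals small punctures. Record which injuries have surrounding hemorrhage.
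4. Characterize those injuries. Deep talon punctures, particularly over the upper neck and shoulders, indicate an eagle whether or not the skull is damaged. Paired canine marks with crushing indicate a mammal, and their spacing helps narrow down its size.
5. Examine the skull and ribs, open the body cavities and follow each wound inward to judge whether it could have been fatal.
6. Assess fat reserves, stomach contents and organs, and submit tissues where disease is possible or the cause is unclear.
7. Compare the findings with tracks and signs of struggle at the site.

Assign predation where serious wounds bled, and name the predator from their form. A fresh, fully skinned fox without such wounds is unlikely to have been killed by a predator, so pursue other causes and record it as undetermined if none emerges. Report the counts directly, with no allowance for wounds lost to feeding.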